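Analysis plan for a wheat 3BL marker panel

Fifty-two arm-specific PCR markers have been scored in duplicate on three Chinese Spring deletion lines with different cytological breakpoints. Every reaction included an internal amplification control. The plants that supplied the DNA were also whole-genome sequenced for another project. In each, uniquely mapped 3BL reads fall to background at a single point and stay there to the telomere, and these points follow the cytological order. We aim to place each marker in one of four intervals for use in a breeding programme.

The informative detail is that read coverage stays at background all the way from each breakpoint to the telomere. Like PCR, whole-genome sequencing detects a sequence regardless of which chromosome carries it. A retained piece of distal 3BL would therefore show up as an island of coverage, even if it had moved elsewhere.

Such retention is what can make deletion scoring misleading. The wheat line 1AL6, for example, amplifies some markers from well beyond its nominal breakpoint, so its bands do not prove proximal positions. Here the very plants used for PCR show no retained distal segments, and their losses are nested in the expected order. We will use the standard rule, with no additional stocks.

The lines will be ordered from shortest to longest remaining arm. Markers present in all three will be assigned between the centromere and the first breakpoint. Those absent only from the shortest will go to the second interval, and those present only in the longest to the third. Markers absent from all three will go to the terminal interval.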